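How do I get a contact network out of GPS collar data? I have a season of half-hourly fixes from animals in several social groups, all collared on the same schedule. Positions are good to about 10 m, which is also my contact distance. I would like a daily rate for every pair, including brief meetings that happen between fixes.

The usual first move is to fit each animal a continuous-time movement model and count contacts from minute-by-minute predictions. That finds rare meetings, but it can lower rates between group-mates, probably because separate smoothing nudges companions apart. The losses can exceed the gains.

Give each fix a half-hour window, scored as one contact if any predicted minute is within 10 m. Even this generous rule can lose observed contacts, so compare daily rates with raw ones for every pair, within and between groups. Keep the new links, and report both rates wherever group-mates decline.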